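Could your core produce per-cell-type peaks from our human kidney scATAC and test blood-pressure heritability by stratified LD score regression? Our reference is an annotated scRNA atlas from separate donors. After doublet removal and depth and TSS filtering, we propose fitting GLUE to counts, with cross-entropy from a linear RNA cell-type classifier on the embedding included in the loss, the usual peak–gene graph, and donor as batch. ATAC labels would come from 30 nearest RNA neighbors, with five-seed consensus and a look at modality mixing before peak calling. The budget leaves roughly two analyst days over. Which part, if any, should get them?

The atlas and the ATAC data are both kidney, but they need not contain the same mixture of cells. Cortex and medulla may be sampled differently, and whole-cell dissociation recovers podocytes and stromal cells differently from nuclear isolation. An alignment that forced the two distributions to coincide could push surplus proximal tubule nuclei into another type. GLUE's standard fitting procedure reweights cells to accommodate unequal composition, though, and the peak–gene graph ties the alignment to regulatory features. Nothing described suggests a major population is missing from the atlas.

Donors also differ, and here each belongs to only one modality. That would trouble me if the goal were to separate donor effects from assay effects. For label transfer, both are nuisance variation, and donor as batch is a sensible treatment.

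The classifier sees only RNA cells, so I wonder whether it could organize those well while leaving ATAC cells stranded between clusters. The mixing inspection would catch gross stranding, but not nuclei settled beside the wrong type, and five seeds would share any bias that the loss introduces. On the other hand, better-separated reference types might help the neighbor vote. I can't tell from the design which effect wins, and nothing in the proposal measures it.

The empirical answer is that an added RNA classifier can make GLUE's ATAC labels less accurate, including those of shared cell types. Weakened alignment is only a possible explanation, and a loss isn't assured in any one tissue. It would matter here because every peak set and heritability estimate inherits those labels.

The two days should go to the classifier term. We would fit GLUE with and without it, using the same five seeds and 30 neighbors. Separately, we would cluster the ATAC data alone, annotate the clear clusters from marker accessibility, and score each fit by mean per-type recall against them. Peaks will come from the unsupervised fit unless supervision beats it by more than the seeds differ among themselves.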